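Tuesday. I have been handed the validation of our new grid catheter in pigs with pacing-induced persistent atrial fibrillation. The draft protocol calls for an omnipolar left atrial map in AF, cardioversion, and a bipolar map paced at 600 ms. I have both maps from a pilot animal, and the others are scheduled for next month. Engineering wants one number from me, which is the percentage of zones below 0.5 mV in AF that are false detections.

A quick count of vanished zones would blame the catheter for tissue that really loses voltage at fast rates. I need a 250 ms map after the slow one, with identical site and settings, 1:1 capture and stable pressure. I'll label AF zones fixed if low at 600 ms, functional if only fast pacing reproduces them, and unconfirmed if neither does. Only that last group could count as false. In human persistent AF most vanished zones return, but I must check that in pigs. The pilot's missing zones stay indeterminate.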